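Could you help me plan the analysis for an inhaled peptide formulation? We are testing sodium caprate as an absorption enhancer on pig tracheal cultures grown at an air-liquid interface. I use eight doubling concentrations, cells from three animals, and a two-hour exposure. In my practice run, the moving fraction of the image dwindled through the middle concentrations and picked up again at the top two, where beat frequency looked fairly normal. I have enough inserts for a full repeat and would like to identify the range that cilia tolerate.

The return of movement at your top two concentrations is what concerns me. Caprate can damage membranes, and largely dead epithelium can still yield convincing area and frequency values. Detached cells or debris may be responsible, though the cause is unsettled. Since both values come from the same brightness changes, an area filter could pass your most harmful doses as tolerable. Build the repeat around tissue survival.

1. On every insert, sample basolateral medium for lactate dehydrogenase (LDH), record video, wash, measure transepithelial resistance, and finish with resazurin. Fix a representative set for sections.

2. Express viability as 100 × (sample − blank)/(vehicle − blank), matching the vehicle to the pig and run.

3. Classify tissue as destroyed only when poor viability agrees with high LDH, barrier failure or histological cell loss. Try 50% as the boundary, compare it with pilot sections, and then freeze it. This is an unvalidated rule with little evidence behind it, so it needs that check in pig tissue.

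4. Never reject an insert on LDH or resistance alone. Caprate opens tight junctions, and resistance can drop under 200 Ω·cm² in tissue that recovers. Resazurin needs context too, because mild stress can increase it.

5. Remove destroyed inserts from both curves. This matters most. Show them with separate markers and tabulate them as cytotoxic at each dose.

6. Retain small active areas from living tissue, as your middle doses may reflect true ciliary inhibition. Accept a frequency only with area above the noise floor and visible beating, and mark the rest as not quantifiable.

7. If the remaining doses cannot support a curve, give the highest without an effect and the lowest with one.

Afterward, graph area and frequency against viability and replay the top-dose videos. Repeat the fits using 30% and 70% boundaries, then using all inserts. Set the ciliary effect dose beside the LDH and resistance effect doses before calling any range tolerated, because a steady beat does not rule out injury.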